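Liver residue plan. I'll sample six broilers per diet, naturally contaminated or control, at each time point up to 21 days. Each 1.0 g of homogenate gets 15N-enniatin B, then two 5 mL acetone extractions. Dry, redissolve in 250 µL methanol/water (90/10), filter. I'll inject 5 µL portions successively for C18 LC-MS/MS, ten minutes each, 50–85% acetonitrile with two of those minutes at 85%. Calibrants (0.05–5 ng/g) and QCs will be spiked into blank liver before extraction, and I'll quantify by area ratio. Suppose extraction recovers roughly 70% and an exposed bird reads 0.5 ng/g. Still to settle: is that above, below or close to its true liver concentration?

Let's start with the amounts. If a gram of liver holds 0.5 ng, we recover about 0.35 ng into 250 µL and inject about 7 pg, a reasonable load for a sensitive LC-MS/MS. Our calibrants span roughly 0.7 to 70 pg on column, so we are well inside the range and unlikely to saturate anything.

Does the missing 30% make us read low? We add the labelled standard before extraction, so it suffers the same losses and the ratio survives. Our calibrants go through the same steps too. We would get a bias if the residue in the tissue extracted much less readily than the spike, but enniatin B associates noncovalently with lipids and proteins, and two tenfold volumes of acetone should reach both pools similarly. The 15N standard also coelutes, so it shares any ion suppression.

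Next we should consider carryover, since enniatin B is lipophilic and two minutes at 85% acetonitrile is a modest wash. Suppose, as a rough estimate, that 0.1% carries into the next injection. After our 5 ng/g calibrant, that adds 0.005 ng/g, or 1% of this bird's reading. Even a poor 1% carryover adds only 0.05 ng/g, or 10%. To explain half the reading, we would need about 5% carryover directly after the top calibrant, or a preceding sample far above the range. Carried-over internal standard matters less still, because each extract contains about the same amount. Carryover could matter for controls or samples near 0.05 ng/g, and a blank after the top calibrant will show whether it does.

So we should read 0.5 ng/g as close to the true liver concentration of parent enniatin B, within ordinary assay error. We should not divide by 0.7 to get 0.71 ng/g, because the area ratio has already corrected for recovery.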